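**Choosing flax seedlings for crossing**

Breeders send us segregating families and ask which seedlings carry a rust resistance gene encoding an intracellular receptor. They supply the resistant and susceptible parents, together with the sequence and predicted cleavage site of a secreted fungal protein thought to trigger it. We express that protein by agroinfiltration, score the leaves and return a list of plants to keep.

The usual approach screens with the predicted mature protein alone, but an overlong deletion can destroy recognition and get resistant seedlings discarded.

1. Clone the entire coding sequence, so that every starting position remains available.
2. Prepare full-length and predicted mature versions, since either can fail.
3. For predictions beyond about 30 residues, also delete 20, 25 and 30, because sparing a few residues can preserve activity.
4. Compare all versions on both parents in one vector. Screen seedlings only with a version that reliably distinguishes the parents, because otherwise a healthy leaf means nothing.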